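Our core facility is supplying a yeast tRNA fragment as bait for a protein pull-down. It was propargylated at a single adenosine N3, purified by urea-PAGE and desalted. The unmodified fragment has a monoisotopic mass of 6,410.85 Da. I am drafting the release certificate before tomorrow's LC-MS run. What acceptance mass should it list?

List **6,438.88 Da**, the parent plus 28.03. Simply adding propargyl gives 6,448.87, which suits crude material but would fail a good purified batch. Water opens the alkylated ring (6,466.88), and the formyl group is then lost, apparently completely after urea-PAGE. Search for all three masses, because the rate is unknown.

The remaining aminoimidazole keeps its alkyne, so certify function by a copper-catalysed biotin azide click and gel shift. Don't require a new 260 nm peak in a digest, where it is easily overlooked. Methyl or allyl orders convert only partly and need specifications allowing mixtures.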